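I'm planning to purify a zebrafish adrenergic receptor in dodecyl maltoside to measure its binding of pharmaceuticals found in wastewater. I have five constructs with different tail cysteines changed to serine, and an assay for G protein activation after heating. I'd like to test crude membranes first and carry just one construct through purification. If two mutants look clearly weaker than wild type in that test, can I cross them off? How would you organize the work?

Activity that survives heating reflects both the protein and whatever surrounds it, so a ranking can change on purification. In human CB2, serine at the palmitoylated tail cysteine seems harmless in membranes but severely reduces stability in Façade-TEG with cholesteryl hemisuccinate. A nearby cysteine mutant is weaker in membranes and almost normal in that detergent. The swap is known for that pair in that system, and how often other receptors and detergents show it isn't established. Your two weak mutants should therefore stay in until you have measured them purified.

Express all five and wild type in the same cell batch, save some membranes, and purify each into your final dodecyl maltoside buffer. Use wild type to find a temperature at which activity declines at a measurable rate. With ligand, heating and assay matched, heat replicates in both formats, chill timed aliquots on ice, and divide remaining activity by starting activity. Note whether any mutant's position relative to wild type moves by more than the replicates vary.

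Then take the best survivor in dodecyl maltoside into your binding measurements.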